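If you studied vesicles from mouse B cells, you might assume that any standard marker would reveal them. But when the cells receive only interleukin-4, blots reliably detect CD9 and not CD63 or CD81. Nobody knows why, and good preparations can be rejected.

Now take Mycoplasma bovirhinis, from cattle. Primers for the reference parC gene miss a divergent version, often the only one carrying a mutation linked to low antibiotic susceptibility. These cases share a pattern: the target comes in more varieties than the test recognises.

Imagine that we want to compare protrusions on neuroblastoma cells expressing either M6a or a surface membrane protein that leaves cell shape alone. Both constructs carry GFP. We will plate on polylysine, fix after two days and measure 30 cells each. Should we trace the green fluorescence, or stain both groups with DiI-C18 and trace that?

The dye sounds fairer, doesn't it? But like the single antibody or primer pair, it has to catch an unfamiliar variety, here the slender tubules that M6a induces. Whatever it misses comes mostly out of one group, making M6a look weaker.

And DiI can indeed leave those tubules partly unfilled, lowering both number and length. So trace the green channel, for which you already have a matched control. Changing detectors won't recover anything that the fixative has destroyed, though. Count and measure by GFP in both groups while they are alive, repeat after fixation, and if either figure goes down, collect your data from living cells.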